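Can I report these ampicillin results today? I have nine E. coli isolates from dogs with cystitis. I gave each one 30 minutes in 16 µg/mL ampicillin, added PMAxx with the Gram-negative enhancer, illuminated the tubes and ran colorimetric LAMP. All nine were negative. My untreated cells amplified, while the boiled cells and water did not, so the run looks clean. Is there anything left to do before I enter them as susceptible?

Best answer: Enter "indeterminate." After ampicillin, the enhancer can erase even a resistant strain's signal. Your controls never met the drug, so they would pass anyway.

Expose known resistant and susceptible strains to ampicillin, then compare no dye, PMAxx alone and PMAxx with enhancer. Keep whichever leaves the resistant strain near the live signal and turns the susceptible one negative, probably PMAxx alone. Retest your isolates alongside both exposed strains, and confirm by broth microdilution.

Repeat that comparison for every drug, since tetracycline can need the enhancer. Evidence across strains is still thin.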